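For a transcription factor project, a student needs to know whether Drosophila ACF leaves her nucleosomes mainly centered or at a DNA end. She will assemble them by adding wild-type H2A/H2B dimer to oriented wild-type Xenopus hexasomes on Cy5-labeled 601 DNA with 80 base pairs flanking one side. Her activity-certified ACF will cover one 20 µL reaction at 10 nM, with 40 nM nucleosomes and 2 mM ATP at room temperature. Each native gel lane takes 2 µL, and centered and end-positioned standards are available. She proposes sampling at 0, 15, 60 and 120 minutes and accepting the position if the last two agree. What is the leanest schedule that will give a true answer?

The substrate starts at a DNA end, with 80 base pairs on one side. ACF senses linker length and moves nucleosomes toward the longer flank, so a mainly centered steady state is expected. With one enzyme per four nucleosomes and saturating ATP, redistribution should take minutes to tens of minutes, well within the proposed window.

Assembly from hexasomes could matter if the two faces of the nucleosome differed, since unequal acidic patches can bias sliding direction. Here both dimers are wild type, so the added dimer restores an ordinary nucleosome. Substantial leftover hexasome would show in the zero lane against the end-positioned standard. The asymmetry of 601 may affect rates, but is unlikely to override so large a difference in linker length.

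Late samples could also agree because the reaction has stopped. Even at 100 ATP per enzyme per minute, however, two hours would consume only 0.12 mM of the 2 mM supplied. Certified activity makes an initially dead enzyme unlikely, and gradual inactivation after centering would leave the answer intact, because 601 nucleosomes barely move unaided at room temperature. The 15 minute sample shows whether movement occurred while the enzyme was fresh. Denser early sampling would measure a rate that the project does not need.

Four lanes consume 8 of the 20 µL. Removing one saves no ACF and sacrifices the starting reference, the early evidence of movement or the late comparison. Each aliquot must be stopped when taken, since continued sliding before loading would make the samples agree artificially.

Keep the schedule of 0, 15, 60 and 120 minutes, stopping each 2 µL aliquot on ice with EDTA and excess competitor DNA. Accept the position, read against the standards, when the last two agree. It is very likely to be mainly centered.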